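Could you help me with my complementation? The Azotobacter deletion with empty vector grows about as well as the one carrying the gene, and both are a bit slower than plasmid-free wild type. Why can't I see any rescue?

Most likely there is no defect to rescue under these conditions, and the plasmid or antibiotic slows both strains. Grow wild type with empty vector alongside them in identical medium, and compare plasmid-free mutant with wild type.

If the mutant matches wild type in both comparisons, the lag is just the cost of the vector and selection. If it used to grow poorly, retest your earliest stock for suppression, and use PCR to look for surviving wild-type copies, since Azotobacter can be highly polyploid. Otherwise, try conditions that demand the gene's function.

If the mutant is slower than its matched control, sequence the insert and check expression, then consider polarity on downstream genes. A single chromosomal copy under its native promoter avoids both dosage problems and plasmid burden.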